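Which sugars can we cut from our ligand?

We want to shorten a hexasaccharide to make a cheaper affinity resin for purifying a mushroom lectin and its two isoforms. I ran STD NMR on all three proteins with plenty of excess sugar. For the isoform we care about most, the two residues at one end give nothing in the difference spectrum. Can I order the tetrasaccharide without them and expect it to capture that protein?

Best answer: First find out whether those two residues are still visible in the off-resonance spectrum. An empty difference spectrum can mean that they sit in solvent, or that moving on and off the protein has broadened their resonances into the baseline. In the latter case, you would be deleting a likely binding element. Even a 50-fold excess leaves this possible.

Acquire the hexasaccharide by itself, keeping buffer, field and temperature unchanged. Match it peak by peak to each isoform's off-resonance spectrum. Turn the relaxation filter off, since it suppresses broad lines further.

If those residues remain narrow and lack STD, no contact is detected, and trimming them is reasonable to try. If they were broad to begin with, you cannot tell.

If they collapse only with protein while others stay narrow, keep them. Skip the percentage map for that isoform, and count both broadened and STD-positive residues as probable participants. More ligand or a competitor should sharpen them if binding exchange is responsible. Broadening does not measure affinity, so confirm that any shortened sugar binds before making resin.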